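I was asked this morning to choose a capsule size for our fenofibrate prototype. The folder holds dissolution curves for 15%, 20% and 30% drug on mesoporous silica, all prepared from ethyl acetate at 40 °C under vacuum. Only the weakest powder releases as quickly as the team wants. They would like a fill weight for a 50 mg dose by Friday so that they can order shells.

These curves arise from evaporation conditions as well as loading. Cool solvent probably saturates before fenofibrate gets into the pores, leaving crystals and slowing release. Accepting 15% could therefore double my fill weight needlessly.

I should try heat first, since swapping solvents is likely to help less. I'll remake the 30% powder, vented and boiling at 77 °C, and reserve vacuum until no liquid remains, then hold below 10 mbar for 30 minutes. If non-sink release, residual solvent and stored crystallinity prove acceptable, I can size the shell for about 167 mg.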